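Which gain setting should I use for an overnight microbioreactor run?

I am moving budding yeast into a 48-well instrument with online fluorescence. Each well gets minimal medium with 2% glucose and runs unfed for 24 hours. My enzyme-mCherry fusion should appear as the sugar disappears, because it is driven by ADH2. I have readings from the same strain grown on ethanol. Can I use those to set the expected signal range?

Those readings could overestimate your signal by around thirtyfold. Yeast consuming its own ethanol after a minimal glucose batch can express ADH2 poorly, whatever the vessel, and raising the gain will not give you more enzyme. For a 24-hour run, start with HXT7, whose output climbs as glucose falls and peaks at about one day. SSA1 better suits two days, though its evidence is thin. Run all three beside a nonfluorescent strain in your actual medium, measure glucose in spare wells, and choose for low early signal and high signal at harvest. Then set the gain.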